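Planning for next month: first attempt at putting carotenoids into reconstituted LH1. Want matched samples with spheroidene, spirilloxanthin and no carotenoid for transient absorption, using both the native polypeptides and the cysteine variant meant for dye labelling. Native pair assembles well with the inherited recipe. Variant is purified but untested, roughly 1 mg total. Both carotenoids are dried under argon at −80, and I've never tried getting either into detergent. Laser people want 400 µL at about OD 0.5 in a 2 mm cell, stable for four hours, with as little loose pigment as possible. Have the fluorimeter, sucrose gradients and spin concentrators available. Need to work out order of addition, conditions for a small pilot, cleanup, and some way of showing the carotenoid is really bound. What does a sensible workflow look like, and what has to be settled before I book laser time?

I'll pilot native polypeptides with spheroidene first, since spirilloxanthin is less soluble, and separately test 50 µg of reduced variant without carotenoid. The cysteine may be harmless, but weakened variants can fail at ionic strengths the native pair tolerates, so I'll split that test between the inherited buffer and 50 mM Tris, pH 8.5, without added salt. Each final sample needs roughly 50 µg of polypeptide, so I'll budget triple.

Under dim light, I'll form B820, add carotenoid from acetone (0, 0.5, 1 and 2 per subunit, solvent matched and below 2%), then dilute and chill overnight. If incorporation is poor, I'll try LDAO-based reconstitution. Cleanup will use 10 to 40% sucrose gradients, with concentrators only for buffer exchange because they retain loose pigment.

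Comigration and carotenoid bands in the LH1 fluorescence excitation spectrum will show binding, though spirilloxanthin transfers weakly and detection must reach 900 nm.

Before booking, I need labelled variant assembling, adequate yield, four-hour stability at measurement temperature, and agreement on which wavelength needs OD 0.5.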